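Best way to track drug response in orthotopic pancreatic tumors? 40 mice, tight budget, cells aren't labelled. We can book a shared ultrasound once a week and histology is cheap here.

Use weekly ultrasound for growth curves, with final tumor weight and histology to confirm the response. Labelling the cells isn't worth the delay or expense.

Start scanning 7 to 14 days after implantation and randomize by volume once tumors are about 3 to 5 mm across. Use isoflurane, a warm pad, depilatory cream and ideally a 30 to 40 MHz probe, with the spleen and left kidney as landmarks. Measure three perpendicular diameters and multiply their product by 0.52. Keep the same operator, blinded to treatment.

At 10 to 15 minutes each, 40 mice will fill a day, so remove the hair beforehand. If your slot is shorter, scan half on alternate weeks, balanced across groups. Try a few mice first, since a clinical probe may miss small tumors. If imaging disappoints, tumor weight on a fixed day is still a sound endpoint.

Weigh and check the mice at least twice weekly, watching for ascites and jaundice. At necropsy, weigh the trimmed tumor, count liver and peritoneal deposits, and fix promptly because pancreas digests itself quickly.

Request H&E on every tumor and liver, plus Ki-67 and cleaved caspase-3 on the tumors. Have the viable tumor percentage scored, since stroma and necrosis can hide a response in a mass that hasn't shrunk.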